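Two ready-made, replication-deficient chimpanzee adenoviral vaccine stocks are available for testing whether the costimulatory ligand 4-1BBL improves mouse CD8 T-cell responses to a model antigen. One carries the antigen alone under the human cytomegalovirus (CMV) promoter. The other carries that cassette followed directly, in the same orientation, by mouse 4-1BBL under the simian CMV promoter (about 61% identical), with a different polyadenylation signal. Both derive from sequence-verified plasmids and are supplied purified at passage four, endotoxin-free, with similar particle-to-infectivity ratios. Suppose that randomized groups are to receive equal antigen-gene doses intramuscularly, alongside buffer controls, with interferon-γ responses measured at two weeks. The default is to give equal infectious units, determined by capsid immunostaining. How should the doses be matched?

I need equal delivery of the antigen gene, and capsid immunostaining counts viruses that infect complementing cells and make capsid protein. That stands in for antigen dose as long as essentially every infectious genome carries the antigen. I need that to hold for both stocks.

The similar particle-to-infectivity ratios mean equal infectious units will give similar capsid loads, and endotoxin is covered. Neither tells me what is inside the capsids. The sequencing was done on plasmids, before rescue and four passages.

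Could the dual vector have changed since then? Its order is human CMV promoter, antigen, polyadenylation signal, simian CMV promoter, 4-1BBL. The different polyadenylation signals avoid one repeat, but two related promoters still flank the antigen in the same orientation. A crossover between them would delete the antigen and leave a hybrid promoter driving 4-1BBL. That virus would package, purify and stain normally.

Is 61% identity low enough to dismiss this? It should make recombination much rarer than between identical promoters. But it is an average, and CMV enhancers contain short, conserved, repeated motifs that could offer local matches. Adenovirus recombines readily while replicating, and if losing the antigen gives a growth advantage, a rare early deletion could expand over four passages. I don't know that this has happened, but I can't exclude it.

Would it matter? At equal infectious units, the 4-1BBL group would get less antigen gene, so a real benefit could look like no effect or even suppression. Randomization and buffer controls wouldn't reveal that, and matching on total particles would have the same blind spot.

So I need to count the antigen gene in the actual stocks. Duplex digital PCR on nuclease-protected DNA, with one target in the antigen and one in the backbone, gives the fraction of packaged genomes retaining it from a small aliquot.

I'll measure that fraction in both stocks and match doses on antigen-bearing infectious units, meaning capsid titre multiplied by that fraction. If both fractions are near one, this reduces to the default. If the dual stock shows substantial loss, I'll replace it before immunizing, since injecting more would also add capsid and antigen-free 4-1BBL vector.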